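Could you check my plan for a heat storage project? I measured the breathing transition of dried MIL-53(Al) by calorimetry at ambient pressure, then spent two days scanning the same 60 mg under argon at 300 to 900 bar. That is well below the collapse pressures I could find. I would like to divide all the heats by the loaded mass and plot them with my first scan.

Hold off on that plot. Gas entering flexible pores can, within hours and far below collapse pressures, lastingly move a transition by tens of kelvin and deactivate much of the powder. Your first scan may describe a different material.

Rescan the recovered powder widely at ambient pressure, and use that as your reference. Quantify phases by diffraction above and below the transition. Using fractions of total mass, calculate f = 1 − w(dense polymorph) − w(untransformed), then report heats both as measured and divided by f. The evidence comes from ZIF-4 in nitrogen, so check your pairing with increasingly long exposures of fresh portions.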